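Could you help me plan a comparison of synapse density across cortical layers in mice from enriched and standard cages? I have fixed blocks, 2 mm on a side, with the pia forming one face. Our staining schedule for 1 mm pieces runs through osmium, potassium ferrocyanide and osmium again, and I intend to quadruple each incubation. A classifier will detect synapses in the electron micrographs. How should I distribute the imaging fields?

Your classifier will see membranes through the metal left by successive baths, each working inward. Ferrocyanide can remove osmium, surface first. A short bath can leave a contrast gradient, while a very long one at room temperature can disintegrate tissue. Since your layers lie at different depths, uneven staining could masquerade as different synapse densities.

Settle this before choosing fields, because quadrupling is justified only for osmium penetration. Adopt a complete protocol validated for your blocks, or osmicate spares to the centre and give them 1.5, 6, 12, 18 or 24 hours in buffered 2.5% ferrocyanide at room temperature. Finish them identically. Between 17 and 22 hours, followed by more osmium, can work well at this size, although labs disagree about safety beyond roughly 12 hours.

Compare edge and core by electron microscopy. Reject times giving pale rims, crumbling surfaces or faint central membranes, and use the shortest remaining time for both groups. Then sample each layer at regular intervals from a random start, checking the classifier against manual counts at several depths.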